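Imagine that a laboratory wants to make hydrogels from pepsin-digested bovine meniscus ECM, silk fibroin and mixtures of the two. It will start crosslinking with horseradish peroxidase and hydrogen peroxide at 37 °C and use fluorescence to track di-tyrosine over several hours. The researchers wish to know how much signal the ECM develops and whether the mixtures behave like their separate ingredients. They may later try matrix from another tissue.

**Question 1. Which control matters most, and why?**

ECM alone with both reagents, at every concentration used. Its fluorescence drops for approximately ten minutes, further with more peroxide, and then climbs slightly. Initial readings and controls omitting peroxide both overlook this, so subtracting them can turn the curve negative.

**Question 2. How should the curves be zeroed and compared?**

Subtract the early minimum from ECM-only curves and give the drop separately. This exposes the climb, though its accuracy relative to normal subtraction is unknown. Subtract first readings from silk and mixtures, then compare each mixture with the total of its components. Falling short by up to the drop may reflect a masked dip, and exceeding the total does not prove silk–ECM crosslinks.

**Question 3. What about another tissue?**

The dip is documented for bovine meniscus digest, so check first. Run triplicate ECM wells with both reagents, controls with water replacing peroxide, and silk to confirm reagent activity. Read before addition, just after, and every 2 minutes for 30 minutes. If treated wells fall below controls beyond replicate scatter, zero at their minimum. If they don't, and silk rises, subtract the starting value.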